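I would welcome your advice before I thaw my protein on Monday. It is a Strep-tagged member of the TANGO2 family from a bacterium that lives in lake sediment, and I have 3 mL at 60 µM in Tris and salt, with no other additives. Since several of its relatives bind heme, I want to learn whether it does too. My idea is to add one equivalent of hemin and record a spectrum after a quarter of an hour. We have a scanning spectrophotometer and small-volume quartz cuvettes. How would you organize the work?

Book the instrument for the day, and run the reaction both with and without the reductant dithiothreitol (DTT). A relative of your protein, HtpA from Shewanella oneidensis, needs over four hours to develop its heme-binding peak near 412 nm when no reductant is present. In 5 mM DTT its peak is earlier and bigger. Your protein may or may not behave that way, but if it does, your single spectrum would make a binder look inactive.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. You can leave the tag on.
2. Split it in two, and give one portion 5 mM fresh DTT. Add hemin, freshly dissolved in DMSO, to 10 µM in each.
3. At the same time, make hemin-only and protein-only tubes for both conditions, matching the DMSO.
4. Hold all six tubes at 20 °C in the dark. Scan each from 300 to 600 nm at once, after 30 minutes, and every hour for six hours. That span is a practical choice and does not guarantee that every binder will show itself.
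5. Subtract the buffer from every spectrum. Then subtract from each mixture its two controls of the same age. Disregard any peak that hemin produces by itself.

If both mixtures give a steady peak within minutes, you can use short assays from then on. If the peak is late or depends on DTT, take the clearer condition, let the signal plateau, and verify that a nonbinding protein handled identically gives no peak.

If both stay flat, check folding, for example by circular dichroism. The first thing to try next is sodium dithionite without oxygen, again with matched controls. Should that also give nothing, report that you detected no binding under the conditions you used.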